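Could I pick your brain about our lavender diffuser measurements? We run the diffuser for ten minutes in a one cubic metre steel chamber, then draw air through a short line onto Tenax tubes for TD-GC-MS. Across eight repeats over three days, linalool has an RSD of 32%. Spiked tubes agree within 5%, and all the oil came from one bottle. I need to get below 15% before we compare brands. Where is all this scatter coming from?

My best bet is that the diffuser releases a different amount each run, followed by uneven mixing and carryover from the walls. Your spiked tubes largely clear the TD-GC-MS, although they don't test the air sampling.

You can separate these in about four runs. Take a chamber blank before each, weigh the diffuser before and after, and collect two tubes simultaneously. If the pairs agree but runs differ, the scatter comes from the source or chamber, and if dividing by mass lost removes it, it's the diffuser. Disagreeing pairs point to sampling. Also plot your existing eight results in order, since a climb within each day suggests carryover, while steps between days suggest temperature or preparation.

For the diffuser, use a fresh weighed charge, the same fill level and a fixed warm-up outside the chamber. If it's ultrasonic, mass loss is mostly water and says little about linalool, so weigh the oil in rather than counting drops, standardise water temperature and waiting time, and clean the reservoir between runs.

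In the chamber, run a small fan, keep the inlet out of the plume and start sampling at a fixed time, say five minutes after switching off. Hold temperature within about 1 °C and start at the same humidity, since both affect how much linalool sticks to steel. Wipe up deposits and purge until the blank is below about 2% of a typical result.

If the pairs disagree, check for leaks, measure flow through each tube and warm the line to stop mist collecting. Around 50 to 100 mL/min for ten minutes is a reasonable start, with less if a backup tube shows breakthrough.

Then repeat six to eight runs across several days. If you're still above 15%, compare brands in randomised order within each day and add replicates. At 25% RSD, six runs give a standard error of about 10% per brand, enough to see large differences.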